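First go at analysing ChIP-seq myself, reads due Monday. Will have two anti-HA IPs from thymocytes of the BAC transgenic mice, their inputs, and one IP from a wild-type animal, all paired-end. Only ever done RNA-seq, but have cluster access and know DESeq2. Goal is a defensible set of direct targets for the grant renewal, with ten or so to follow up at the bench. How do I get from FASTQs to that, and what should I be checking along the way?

I'd run nf-core/chipseq, trying its test profile on your cluster before Monday. It handles trimming, alignment, duplicates and MACS peak calling. Choose narrow peaks at q < 0.05, pair each IP with its input, and apply the ENCODE blacklist for your genome build. Then run IDR at 0.05 on relaxed calls (p < 0.01) from both replicates, and discard peaks also enriched in the wild-type IP.

Get the BAC's coordinates now and exclude that whole interval if it's mouse-derived. Extra copies map onto the native locus and can make your factor's gene and its neighbours look like targets, despite inputs, IDR and the wild-type IP.

Aim for about 20 million unique fragments per IP, duplication below roughly 20 to 30%, and over 1% of reads in peaks. Check that replicates agree and known targets look convincing in IGV. Run MEME-ChIP on 100 bp around the remaining summits, since a central motif is strong evidence of direct binding. Restore a BAC peak only on independent evidence, such as a distinct summit with a strong motif match that is rare across the interval, and report what you excluded and restored.

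Assign peaks to genes with ChIPseeker, treating distal assignments as tentative, then intersect with DESeq2 results from a knockout or other perturbation. Without expression evidence, call them bound genes.

Pick ten with strong peaks in both replicates, a motif and an expression change. Validate by ChIP-qPCR in fresh mice, including wild-type animals and two negative regions.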